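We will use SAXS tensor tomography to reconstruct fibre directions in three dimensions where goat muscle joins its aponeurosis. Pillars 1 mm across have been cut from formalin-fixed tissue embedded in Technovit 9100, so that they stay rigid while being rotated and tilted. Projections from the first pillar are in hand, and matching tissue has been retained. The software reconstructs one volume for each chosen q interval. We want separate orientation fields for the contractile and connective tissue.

**Rationale.** The choice of intervals matters most, and native values are unsuitable. After this embedding, the myofibril (1,0) and (1,1) reflections can persist at about 1.4 times their original q, whereas collagen's D-period reflections can be wholly lost. An interval around collagen's third order, near 0.29 nm⁻¹, could then collect the flank of the broadened muscle (1,0) peak and produce a false collagen volume. We will not infer survival from tissue strength or from the effects of ethanol alone.

**Controls.** Support for these expectations is sparse and limited to bovine tissue. The first pillar will therefore serve as a pilot for our thickness and exposure. We will also measure unprocessed tissue, which may itself lack muscle reflections, and tissue removed immediately before embedding, to identify the stage of any loss.

**Muscle intervals.** Reference positions will be divided by 0.7, giving initial centres around 0.25 and 0.43 nm⁻¹ for typical native values. We will refine them on summed equatorial sectors from projections that view the fibres side-on. Each projection pixel will be fitted with two Gaussians plus background, with wide limits on position and width. Acceptance requires a position ratio close to √3 and scattering normal to the fibres. These fits will set the reconstruction intervals.

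**Collagen intervals.** Meridional profiles through the aponeurosis will be summed and inspected at q = 2πn/D, for D of about 64–67 nm. Only if peaks appear will we fit and reconstruct the fifth and sixth orders, which avoid the third order's overlap with muscle. An elevated sixth-to-fifth intensity ratio will be flagged as possible dehydration. Otherwise, we will locate the aponeurosis by subsequent histology.

**Reporting.** Spacings calculated as d = 2π/q will be described as changed by preparation. Undetected collagen reflections will not be presented as collagen loss or pathology. Any measurement of the collagen period will use tissue kept in formalin without embedding.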